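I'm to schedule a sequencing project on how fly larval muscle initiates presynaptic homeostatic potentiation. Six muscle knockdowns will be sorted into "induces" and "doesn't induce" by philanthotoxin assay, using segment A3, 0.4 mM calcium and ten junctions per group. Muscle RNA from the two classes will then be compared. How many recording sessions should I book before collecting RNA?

The count depends on those labels, and each rests on a single test condition. Where candidates have different tolerances, their order at the bench may not be their order in life. A polymer-based drug formulation can release well at the standard test pH, yet poorly at the lower pH of a fed monkey's gut.

My error would run the other way. Low calcium could put competent lines into "doesn't induce", muddling the RNA comparison however many replicates I add.

A complete block in low calcium can lift at the roughly physiological 1.5 mM, even when the knockdown is confined to muscle and baseline release is normal. With the mechanism unknown, I can't guess which lines will recover.

I'll book three rounds. The first is the screen. The second retests hits and controls at 1.5 mM, with and without toxin, in voltage clamp at constant magnesium, which means forty junctions per hit. The third applies toxin at 0.3 mM and records immediately at 1.5 mM. Lines that compensate fully there stay out of "doesn't induce".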